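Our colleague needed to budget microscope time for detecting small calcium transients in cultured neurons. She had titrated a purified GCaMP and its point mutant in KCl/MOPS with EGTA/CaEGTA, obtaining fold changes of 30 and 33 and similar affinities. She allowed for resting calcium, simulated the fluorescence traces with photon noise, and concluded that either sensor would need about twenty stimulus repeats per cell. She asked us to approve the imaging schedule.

The schedule cannot yet be approved, because its inputs were measured without magnesium. Cytosol holds roughly 0.5–1 mM free Mg²⁺, and millimolar magnesium can lift a GCaMP's calcium-free signal severalfold while its saturated signal stays put. This shrinks the response and adds baseline noise. One mutation can greatly change the effect, so these sensors may need quite different amounts of averaging. Allowing for resting calcium does not account for it.

We recommend rebuilding the estimate as follows.

1. Read both proteins at matched concentration and cytosolic pH, with zero and saturating calcium, each with and without 1 mM free Mg²⁺. Include chelation when calculating free ions, and repeat at 0.5 and 2 mM.

2. Calculate R, saturated over calcium-free fluorescence, and M, the baseline with magnesium over that without. If only the baseline moves, the relevant range is the old R divided by M. An M of 3 would turn 30 into 10.

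3. Remeasure Kd, the Hill coefficient n and kinetics in magnesium, which can also weaken apparent calcium affinity.

4. Evaluate θ = cⁿ/(Kdⁿ + cⁿ) at resting and peak calcium concentrations, giving θ₀ and θ₁. Using R with magnesium, predict ΔF/F₀ = (R − 1)(θ₁ − θ₀)/[1 + (R − 1)θ₀]. Transients faster than the sensor will give less.

5. Use each protein's measured brightness to model noise. For independent repeats, the number needed is (target signal-to-noise ratio/single-repeat signal-to-noise ratio)². Halving the single-repeat value would turn twenty repeats into eighty.

6. Pilot both sensors in the neurons with the planned stimulus and ionomycin, looking for plateaus or non-exponential decays that suggest saturation.

The magnesium effect is documented for few sensors and conditions, and absolute cellular responses are hard to predict. Keep both constructs, and let the pilot set the final booking.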